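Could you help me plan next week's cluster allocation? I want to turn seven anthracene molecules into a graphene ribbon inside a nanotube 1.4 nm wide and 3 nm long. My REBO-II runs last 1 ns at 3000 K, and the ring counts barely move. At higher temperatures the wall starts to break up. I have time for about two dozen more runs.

Spend them on three packings, each at eight values of the C–H attraction exponent, spaced evenly from 1.50 to 1.57 Å⁻¹. Stay at 3000 K and delete no hydrogen. The default, 1.4344, holds hydrogen too tightly for fusion. Expect ribbons only in a slim interval near 1.54, where the bond is worth about 3.8 eV. Resist picking the fastest hydrogen loss, since uncapped edges tend to roll into cages or tubes. Instead, select for abundant hexagons, a mean distance from the best-fit plane near 0.7 Å, and about three bound hydrogens per ten guest carbons.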